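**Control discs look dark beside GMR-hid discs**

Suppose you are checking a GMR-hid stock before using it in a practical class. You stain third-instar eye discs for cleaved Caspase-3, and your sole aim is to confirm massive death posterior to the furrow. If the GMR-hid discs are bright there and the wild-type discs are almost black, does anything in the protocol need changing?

The usual approach is to read Caspase-3 brightness as the amount of apoptosis, which can mislead when the question concerns normal development. The antibody can miss baseline death while labeling induced death clearly. Someone measuring that baseline should try cleaved Dcp-1 on their own controls, quantify any band just anterior to the furrow and confirm it by reaper/hid/grim knockdown. They would need that local check because the band is seen in some laboratories and barely at all in others, and no numbers yet support the marker comparison.

Your stock check asks only whether hid expression causes massive death behind the furrow. Caspase-3 is well suited to detecting that, and a few undetected dying cells in the wild type would not change the answer.

Keep using Cell Signaling anti-cleaved Caspase-3 (D175) at 1:500. Process both genotypes together, image them with identical settings and check that the bright signal lies posterior to the furrow. If it does, record that GMR-hid induces strong apoptosis and use the stock for the class.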